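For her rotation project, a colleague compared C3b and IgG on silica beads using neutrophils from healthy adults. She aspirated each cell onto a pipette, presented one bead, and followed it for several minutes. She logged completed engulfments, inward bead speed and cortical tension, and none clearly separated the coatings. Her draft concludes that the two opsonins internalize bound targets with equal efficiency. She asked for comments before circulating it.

The speed and tension analysis can stay, but the efficiency claim needs another experiment. Neutrophils readily accept either coating from a pipette. When they meet beads in suspension, they internalize most bound IgG beads and leave many C3b beads on their surface. Her design could erase that difference.

She should prepare beads with covalently linked Atto647 oligonucleotide and matched opsonin densities, plus an unopsonized batch. Cells should mix freely with about ten beads each, shaking in serum-free medium at 37°C for 10–25 minutes, with coatings titrated below maximal uptake. Chilled halves then receive buffer or complementary BlackBerry Quencher oligonucleotide (1 µM final) for ten minutes on ice before fixation.

From flow cytometry, she needs background-subtracted means over all neutrophils, Q for quenched and U for buffer, and the surviving signal fraction r of separately gated free beads. Her ranking should rest on (Q/U − r)/(1 − r), paired by donor. Counting positive cells would overlook surface beads on any cell that had swallowed one.

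If the assays disagree, forced contact remains only a possible cause. She should match bead size, temperature, antibody source and cell isolation before comparing them.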